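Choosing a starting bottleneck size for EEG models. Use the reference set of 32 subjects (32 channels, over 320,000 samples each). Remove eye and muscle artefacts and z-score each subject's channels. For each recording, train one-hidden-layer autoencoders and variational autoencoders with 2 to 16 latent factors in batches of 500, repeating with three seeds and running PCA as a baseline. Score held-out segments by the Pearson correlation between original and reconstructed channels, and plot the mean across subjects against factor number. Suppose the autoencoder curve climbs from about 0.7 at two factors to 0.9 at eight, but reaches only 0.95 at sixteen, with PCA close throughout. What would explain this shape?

Each cortical source spreads through the skull and scalp to many electrodes, so your 32 channels start out strongly correlated, with local activity and electrode noise added on top. Artefact removal takes away some variance, and also lowers the rank if you discard ICA components. That could flatten the curve, but if only sixteen dimensions survived, PCA would reconstruct almost perfectly at sixteen, and it doesn't. Z-scoring then removes amplitude differences while preserving the correlations. The bottleneck keeps the largest shared patterns and leaves the small, local ones behind.

The score adds some curvature of its own. Squaring your correlations suggests that roughly 49%, 81% and 90% of the variance is retained. That is about 25% per factor for the first two, 5% each for the next six and 1% each for the next eight, leaving about 0.6% per remaining dimension. The diminishing returns therefore survive the change of scale.

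The final average could hide subjects who reconstruct poorly, but there is limited room for that. Four subjects scoring 0.6 at sixteen factors would require the other 28 to be perfect. Individual elbows will differ somewhat, but PCA takes components in decreasing order of variance, so each subject's curve should also flatten. Averaging is unlikely to have created the shape.

The likeliest explanation is ordinary spatial redundancy from volume conduction: a few broad patterns carry most of the variance, followed by a long tail of weak activity and noise. PCA keeps pace because the mixing is essentially linear, and a shallow autoencoder trained on reconstruction error learns much the same subspace. About eight factors is a sensible starting bottleneck, with sixteen worthwhile if your downstream task needs the weaker, more local signals.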